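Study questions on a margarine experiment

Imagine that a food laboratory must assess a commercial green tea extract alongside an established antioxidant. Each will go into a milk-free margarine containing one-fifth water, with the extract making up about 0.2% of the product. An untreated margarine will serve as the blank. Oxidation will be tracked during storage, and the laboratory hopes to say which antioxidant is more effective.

**1. Why is the proposed comparison insufficient?**

It assumes that adding extract changes only the antioxidant content. Catechins make this seem reasonable, since their first pKa is around 8–9. Yet in milk-free palm and rapeseed margarine without citric acid, a commercial green tea extract at this level lowers the water phase from nearly pH 8 to a little over 4. Acid conditions stabilize catechins and generally dissolve more iron and copper. Their contribution to the extract's antioxidant effect remains unsettled, so the design has to separate pH from the choice of antioxidant.

**2. How should the laboratory establish the pH it is working with?**

It should measure the complete preparation, because a value for one brand or lot cannot be assumed for another, and the water's buffering governs how far pH moves. After consulting the specification, the analyst divides the product dose by the water fraction. Here, 2 g per kilogram divided by 0.20 gives about 10 g per litre of water. The analyst dissolves that amount in process water and reads it beside an untreated portion. This value is the basis for planning, whether the acid is natural to the tea or added.

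Once the margarines are made, a 0.25 L beaker is filled with each and kept at 80 °C for two hours. The separated water is removed by pipette, cooled to room temperature, and measured with a glass electrode calibrated at pH 4.01 and 7. Extract-free samples go through an identical procedure.

**3. Which margarines should go into storage?**

Four are needed: the extract margarine, the established antioxidant adjusted to the extract's pH, a blank adjusted likewise, and the original blank. The difference between the blanks reveals the effect of pH adjustment alone. The laboratory should rank the two antioxidants by how far each reduces oxidation below the adjusted blank.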